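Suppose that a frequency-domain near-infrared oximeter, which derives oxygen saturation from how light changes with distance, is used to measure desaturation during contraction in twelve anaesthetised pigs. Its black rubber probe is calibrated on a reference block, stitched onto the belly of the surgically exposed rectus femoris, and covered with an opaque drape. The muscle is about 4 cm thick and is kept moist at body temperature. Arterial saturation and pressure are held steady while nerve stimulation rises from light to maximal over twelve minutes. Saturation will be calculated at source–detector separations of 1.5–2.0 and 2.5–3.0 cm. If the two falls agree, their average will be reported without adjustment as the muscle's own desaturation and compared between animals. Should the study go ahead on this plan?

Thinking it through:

What does the light actually pass through? Ordinarily I would worry about skin and fat, which dilute the muscle signal and change their own blood flow during exercise. Here the probe sits directly on exposed muscle. Sampling depth is roughly half the separation, or about 0.75 to 1.5 cm, comfortably inside a muscle 4 cm thick. Both distance ranges therefore see the intended tissue, while the black probe and drape suppress surface reflections and room light.

Does contraction alter the optics enough to imitate desaturation? Fibres shorten and thicken, and blood is squeezed out, so both scattering and absorption can change. That would trouble an instrument that assumed constant scattering, but a frequency-domain device uses phase as well as amplitude to estimate the two separately. Stitching limits sliding, and a contact change that dims all distances equally drops out of the slope. Uneven contact would tend to make the two estimates disagree, which the planned comparison would expose.

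Could the preparation drift over twelve minutes? An exposed surface could cool or dry, developing different perfusion from the interior, but this one is kept warm and moist. Steady arterial saturation and pressure remove the main systemic explanations for a fall. Strong contractions may restrict local inflow, although the resulting desaturation is part of the response being measured.

Then what about myoglobin? Its spectrum is nearly the same as haemoglobin's, so the reading combines oxygen loss from fibres and small vessels, with weights that shift as blood volume changes. That would matter for a claim about venous or capillary saturation. The claim here concerns the muscle's own desaturation, and both pigments are within the muscle. Saturation is also a ratio, so differences in total pigment between pigs do not simply rescale their readings.

I am fairly confident that none of these effects undermines the measurement. The study should go ahead as planned, with the two falls averaged when they agree and compared between animals without adjustment.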